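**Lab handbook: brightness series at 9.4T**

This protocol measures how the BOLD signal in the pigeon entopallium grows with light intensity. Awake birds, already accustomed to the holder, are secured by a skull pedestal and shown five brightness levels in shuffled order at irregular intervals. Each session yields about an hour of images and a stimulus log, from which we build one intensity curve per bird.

These recordings come from long waits in darkness, during which birds left simply watching fall asleep.

1. Withhold water overnight, with approval, so that sips hold attention.
2. Give about 0.2 ml during every light, whatever its brightness, because deleting drowsy trials may leave too few.
3. Clamp the pedestal firmly and free the jaw, so that drinking causes negligible head motion.
4. Log jaw movements to reveal lapses, and analyze only the entopallium, because reward activity spreads widely. The curve still reflects light plus water.
5. Return water afterward so the bird rehydrates.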